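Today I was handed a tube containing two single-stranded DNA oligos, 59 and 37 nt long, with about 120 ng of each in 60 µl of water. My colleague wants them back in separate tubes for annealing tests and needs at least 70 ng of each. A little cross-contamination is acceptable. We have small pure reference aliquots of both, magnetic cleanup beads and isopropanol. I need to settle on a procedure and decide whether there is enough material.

My first instinct is that 40% isopropanol should put a fair share of both on SPRI beads, but that overestimates binding of the short one severalfold. At 7.5% PEG, the longer strand is half bound at around 39%, whereas the 37-mer needs about 48%. I can use that gap, and a difference of 22 nt is just wide enough.

I will make the first cut at 41%, expecting about four-fifths of the long strand and a tenth of the short one. Less isopropanol would give a cleaner bound fraction at the cost of yield.

To hold PEG constant, I use V = X/(0.625 − Q/100), with X as my sample volume and Q as percent isopropanol. Here the total, V, is 279 µl. The bead suspension (20% PEG, 2.5 M NaCl) makes up 0.375V, or 105 µl, and pure isopropanol makes up QV/100, or 114 µl. I must measure these closely, because a few points can double the carryover. After binding, I will move the supernatant to a fresh tube, wash the beads and elute the 59-mer.

The 37-mer needs at least 51%, so I will take that supernatant to 54.5%. Using the original 60 µl, V becomes 750 µl, with 281 µl of beads and 409 µl of isopropanol. Subtracting what I have already added leaves 176 µl and 295 µl. I then bind, wash and elute again. Whatever 59-mer escaped earlier will turn up here, and I should tell my colleague so.

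Required input is the target divided by recovery. The long strand needs about 70/0.8, or 88 ng. Allowing roughly 0.7 across both steps, the short one needs 100 ng. I should have enough.

These recoveries are only guides, since other beads and mixtures can behave differently. Before touching the sample, I will try each reference alone at 38%, 41% and 44%, read input and eluate on the fluorometer, and check a trial mixture by electrophoresis.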